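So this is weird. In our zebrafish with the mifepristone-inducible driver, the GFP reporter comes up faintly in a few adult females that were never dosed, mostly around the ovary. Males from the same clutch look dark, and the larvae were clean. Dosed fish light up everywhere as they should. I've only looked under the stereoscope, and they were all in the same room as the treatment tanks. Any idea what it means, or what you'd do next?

Most likely it's ovarian autofluorescence, since yolky oocytes can glow in the GFP channel, and that would fit dark males and clean larvae. Next comes real leak in the ovary, from the insertion site or basal driver activity. Endogenous steroids are a less likely trigger, because these drivers' modified progesterone receptor domain is designed to ignore them. Mifepristone carryover is possible, but I'd expect some males to show it too.

1. Image the glowing females beside nontransgenic females of similar age and egg load at identical exposure. The same glow in both, especially if it also shows in the red channel, points to autofluorescence, and you can carry on.
2. If only transgenics glow, confirm by GFP RT-qPCR or immunostaining on dissected ovaries, including reporter-only siblings if available. Signal without the driver means reporter leak, while signal requiring it means basal activation or drug exposure.
3. If it requires the driver, keep some females in clean water with separate equipment for three to four weeks. Fading suggests carryover, so dedicate tanks and nets to dosing, as mifepristone sticks to plastic.

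If it's real leak, cross a positive female to a wild-type male and check the earliest embryos for maternal GFP. Passing the transgenes through fathers avoids that deposition, but for ovary experiments I'd select clean females or another insertion line.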